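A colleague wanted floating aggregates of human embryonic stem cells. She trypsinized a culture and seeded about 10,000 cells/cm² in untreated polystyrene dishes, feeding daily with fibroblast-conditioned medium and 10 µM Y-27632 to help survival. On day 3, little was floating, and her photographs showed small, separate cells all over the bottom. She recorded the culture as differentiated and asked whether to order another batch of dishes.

New dishes would probably behave the same way. Untreated polystyrene supports attachment when conditioned medium and Y-27632 are both present. The drug also changes how cells hold together. Their junctions depend on Rho activating ROCK, which keeps myosin II active by inhibiting myosin phosphatase. Y-27632 blocks ROCK, so sparse cells stay mostly apart while continuing to self-renew. How it permits attachment is unresolved.

To get aggregates, she should keep the dishes, switch to unconditioned medium, omit the inhibitor and seed about ten million cells per 10 cm dish.

Her diagnosis of differentiation also needs testing, because scattering alone cannot establish it. She can check it as follows.

1. Repeat the original seeding with inhibitor in every feed. Include Matrigel colonies as a control, since these persist at 10 µM.
2. Focus on the dish surface on days 2–3 and look for compact cells with large nuclei.
3. Passage every 3–4 days, ahead of the small clusters that appear by about day 5.
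4. Stain for Oct3/4 and E-cadherin. Divide the number of Oct3/4-positive cells with linear E-cadherin at shared borders by the total number of Oct3/4-positive cells. Score about 50–100 cells in at least five areas, in three independent experiments. A contact index well below the control indicates dispersal. A blot could miss this, as total E-cadherin may stay unchanged.
5. Confirm Nanog expression and three-germ-layer potential, and check that colonies return on Matrigel without inhibitor.

If the cells pass, she has a stem cell culture well suited to single-cell imaging. The evidence for this behavior comes from one laboratory and does not cover chromosome stability, so she should obtain a karyotype before maintaining the line this way.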